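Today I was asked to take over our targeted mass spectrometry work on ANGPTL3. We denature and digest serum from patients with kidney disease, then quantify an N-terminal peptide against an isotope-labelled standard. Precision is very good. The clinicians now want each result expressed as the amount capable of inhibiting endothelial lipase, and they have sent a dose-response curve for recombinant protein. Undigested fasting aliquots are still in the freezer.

Most ANGPTL3 in human serum appears to be full-length monomer, while lipase inhibition needs the trimer that dominates recombinant preparations. Digestion releases the same peptide from both. My values are therefore totals, just as a two-epitope sandwich would give, and I cannot put them on that curve.

I need an assay on the undigested aliquots. I will use a single N-terminal monoclonal as both catcher and detector, so that only complexes with repeated epitopes register. Mass photometry will confirm that my calibrator is trimeric.

To prove selectivity, I will separate serum by size exclusion and run both methods across the fractions. I should see one early immunoassay peak that grows with added wild type. Added L124A, which trimerises poorly, should boost the later peptide peak with little immunoassay response. I must also check purified ANGPTL3/8 for bridging.

I will report trimer, total, their ratio in matching units, and ANGPTL3/8. The evidence for monomer excess comes from limited healthy material, so these patients need their own ratios. I will not promise percentage inhibition in vivo.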